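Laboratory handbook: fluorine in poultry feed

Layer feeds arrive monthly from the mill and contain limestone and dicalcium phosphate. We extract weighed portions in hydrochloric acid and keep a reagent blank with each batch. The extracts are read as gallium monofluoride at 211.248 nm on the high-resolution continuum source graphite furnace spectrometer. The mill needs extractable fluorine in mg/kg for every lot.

Given excess gallium and modifiers, GaF forms efficiently by 1200–1300 °C, and additional heat strengthens interferences. At 1600 °C, expect otherwise harmless calcium to cost roughly 20% of recovery, probably through CaF formation, and expect phosphate's positive bias to grow. Aqueous calibration corrects neither.

1. Prepare a zirconium-coated platform by heating palladium–zirconium modifier (5 µg palladium) and 30 µg gallium to 1100 °C. Cool it, then inject 6 µL of sample, 30 µg more gallium and 20 µg sodium acetate. Surplus gallium favors GaF formation.

2. Pyrolyze near 500 °C, because much fluorine escapes above 700 °C.

3. **Set vaporization just above the signal maximum, normally at 1300 °C.** This choice matters most. Locate the maximum by scanning standards and extracts over 1000–1600 °C. Verify recovery with and without calcium and phosphate, since the evidence for the error sizes is narrow. Recheck for heavier calcium loads, new modifiers, solids or slurries.

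4. Examine the spectra. A gallium line near 211.20 nm confirms the surplus. Dense structure suggests phosphate, and its least-squares correction needs a reference spectrum uncontaminated by fluorine.

5. Dilute toward 0.1 mg/L fluoride. This also eases hydrochloric acid suppression, roughly 10% at 0.5 M and 30% at 1.5 M. The gallium blank, which can be around 0.03 mg/L, limits dilution. Repeat blanks to catch carryover.

6. Unless the matrix is diluted many thousandfold, spike a portion with 0.1 mg/L at equal dilution, staying below about 0.4 mg/L for linearity. From integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Spiking corrects sensitivity only, so persistent phosphate structure calls for further dilution. Multiply c by the dilution factor and extract volume in liters, then divide by feed mass in kilograms.

7. Check identically prepared extracts with a fluoride electrode. The results should agree provided the extracted fluorine is fluoride.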